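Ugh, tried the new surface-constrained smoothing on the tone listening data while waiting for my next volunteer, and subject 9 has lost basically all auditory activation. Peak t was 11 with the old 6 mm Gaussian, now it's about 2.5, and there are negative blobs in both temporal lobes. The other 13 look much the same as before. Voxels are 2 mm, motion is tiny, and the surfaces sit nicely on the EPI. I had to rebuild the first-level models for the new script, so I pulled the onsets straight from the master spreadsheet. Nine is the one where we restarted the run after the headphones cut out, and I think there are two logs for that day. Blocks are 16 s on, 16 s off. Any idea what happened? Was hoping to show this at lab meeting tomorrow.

My bet is that subject 9's new model has the wrong onsets, probably from the aborted run's log. With 16 s on and 16 s off, a shift of about 8 s wipes out the effect, and one approaching 16 s inverts it, so real auditory activation shows up as negative blobs in both temporal lobes. Smoothing is very unlikely to reverse a t of 11, especially with good surface alignment and 13 unaffected subjects.

The quickest check is to compare the onsets in the old first-level model with the new ones, since the old ones evidently worked. Then look for these, in order:

- The spreadsheet may hold the first attempt's timings. Find the log whose timestamp and trigger count match the completed scan, and rebuild the onsets from it.
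- The log may be right but time zero wrong, or the restart may have begun with silence instead of tones. Measure onsets from the restarted run's first trigger, allow for discarded volumes, and confirm the block order.
- The new script may have picked up the aborted scan. Compare the filename and volume count with the old analysis, and point it to the completed run.

If that doesn't settle it, plot the unsmoothed time course at the old auditory peak against the new regressor, which should make any offset obvious. Also run the old model on the newly smoothed data. If activation returns, the rebuilt model is at fault, so check its contrast sign and condition labels too. If it doesn't, inspect the files going into and out of the smoothing step. Take the corrected timing from the log, rather than sliding onsets until the map looks good.

You should have this ready for tomorrow, as it probably means refitting just one subject and rerunning any group map. Failing that, show the other 13 and say that subject 9 is awaiting a timing check. Correct the master spreadsheet too, and mark the aborted log so it doesn't catch anyone else.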